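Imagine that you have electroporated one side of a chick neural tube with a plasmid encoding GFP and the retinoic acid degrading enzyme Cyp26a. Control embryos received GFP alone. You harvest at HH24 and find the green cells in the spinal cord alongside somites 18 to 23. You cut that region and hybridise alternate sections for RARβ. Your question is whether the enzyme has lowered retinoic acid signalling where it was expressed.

Now, some of you will hear "chick, HH24, RARβ" and want to change the probe. Remember when that is necessary. In the late tailbud, RARβ is faint even though retinoic acid signalling is active. There you would use Crabp2, which carries different response elements, and confirm that blocking the pathway reduces its staining locally.

But where are our green cells? They sit beside somites 18 to 23, in trunk neural tube. RARβ is a useful reporter in just that tissue, so we carry on with it.

Use GFP on neighbouring sections to find the electroporated patch. Compare its RARβ staining with the same dorsoventral position on the untreated side. Then do likewise for the GFP-only embryos, developed alongside, to see whether electroporation itself has any effect. Count each embryo once, however many sections it gave you.

If the patch is consistently paler only when Cyp26a is present, you can conclude that signalling has fallen. Keep that claim qualitative, because the depth of the stain does not give you a concentration.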